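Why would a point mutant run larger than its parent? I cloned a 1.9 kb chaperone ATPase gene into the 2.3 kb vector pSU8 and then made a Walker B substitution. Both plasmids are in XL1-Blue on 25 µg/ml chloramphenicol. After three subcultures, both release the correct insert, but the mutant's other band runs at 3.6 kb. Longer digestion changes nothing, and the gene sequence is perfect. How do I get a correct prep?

Your backbone has probably gained IS10, a 1.3 kb mobile element present in XL1-Blue. When an insert burdens cells, even 25 µg/ml chloramphenicol can select copies with IS10 just upstream of cat, probably because its outward-facing promoters increase resistance. One amino acid change can make a construct susceptible, and sequencing your gene will never reveal the event.

Amplify across the cat promoter and sequence the product. Look for IS10 about 50 bp before the start codon, flanked by a 9 bp duplication.

Then retransform with early DNA that still has the 2.3 kb backbone, or remake the mutant. Most importantly, use about 10 µg/ml in plates and broth from transformation onwards. Check that this stops untransformed cells, and raise it only as far as needed. Keep subcultures few, and consider a verified IS10-free host.

Evidence on the best dose is thin, and insertion can still occur. Digest each new prep with enzymes that do not cut IS10, and reject any showing the 3.6 kb band, even alongside the correct one.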